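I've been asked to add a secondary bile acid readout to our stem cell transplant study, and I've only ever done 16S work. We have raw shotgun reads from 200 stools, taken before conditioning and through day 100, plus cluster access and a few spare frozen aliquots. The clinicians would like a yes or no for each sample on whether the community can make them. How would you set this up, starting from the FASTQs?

I'd screen the reads for the bai operon, which encodes 7α-dehydroxylation, and report yes, no or indeterminate, since some transplant stools contain too little bacterial DNA to call. Base the call on baiE, because baiA, baiB, baiCD, baiF and baiH can all appear without producers, probably through homologs.

1. Trim with fastp and remove human reads with Bowtie2. Record what remains, as mucositis samples can be mostly host.
2. Collect Bai proteins from Clostridium scindens, C. hylemonae, Peptacetobacter hiranonis and divergent carriers, especially uncultured Oscillospiraceae, or you will miss producers. Add non-Bai homologs as decoys, or Enterococcus and Enterobacteriaceae blooms may score positive.
3. Run DIAMOND blastx, keeping best hits at roughly 80% identity over 30 amino acids. Normalize to gene length and genome equivalents from MicrobeCensus.
4. Run MetaPhlAn to cross-check carriers.
5. As provisional rules, call yes when baiE and either baiG or baiI have two independent fragments each, alongside the other five genes. Call no when baiE, baiG and baiI are absent from at least 10 million microbial read pairs, and everything else indeterminate. Some producers lack baiG or baiI, so inspect those alignments and let baiE decide if pressed. Spike simulated C. scindens reads into negative samples to establish your detection limit, as baiE is short and easily missed at 0.1% abundance even at that depth.
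6. Check the rules by sending the spare aliquots, ideally spanning all three calls, for LC-MS of deoxycholic, lithocholic and primary bile acids. If many samples are indeterminate, bai qPCR on leftover DNA is more sensitive.

Tell the clinicians that yes means genetic capacity and no means below detection. Get the ursodiol records too, because it is common prophylaxis and inflates measured secondary bile acid totals.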